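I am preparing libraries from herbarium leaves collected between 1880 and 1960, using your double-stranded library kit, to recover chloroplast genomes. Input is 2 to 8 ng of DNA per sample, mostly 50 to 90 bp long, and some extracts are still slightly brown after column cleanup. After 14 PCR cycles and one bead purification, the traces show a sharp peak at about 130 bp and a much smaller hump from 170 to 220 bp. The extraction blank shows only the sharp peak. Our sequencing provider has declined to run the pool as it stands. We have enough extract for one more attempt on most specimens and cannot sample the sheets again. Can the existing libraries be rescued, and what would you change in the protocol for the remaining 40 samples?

Yes, they can probably be rescued. The 130 bp peak is adapter dimer, and the hump is the right size for your inserts plus adapters.

Pool libraries by the molarity of the hump, keep half back, and collect about 155 to 300 bp on a 3% Pippin cassette or by gel excision. One or two bead cleanups at 1.0 to 1.2x are an alternative, but lose more short inserts. If yield is low, reamplify for 4 to 6 cycles with P5/P7 primers after selection. Ask your provider for their dimer limit, and sequence shallowly first.

For the remaining 40, the main change is less adapter. Try 10-fold and 25-fold dilutions on expendable, similar extract, and add the adapter to the DNA before the ligase mix. Do not shear, and clean up after ligation at about 1.5x to retain short inserts. Use a uracil-tolerant polymerase and unique dual indexes, and choose cycle numbers by qPCR.

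The brown colour may indicate inhibitors. Spike a little extract into a control qPCR, and if amplification is delayed, repurify with an inhibitor removal method that retains 50 bp fragments. BSA at about 0.4 mg/ml also helps the PCR.

Pilot three or four samples and a blank before committing the rest. For the scarcest extracts, or if the pilot disappoints, a single-stranded preparation usually recovers more degraded DNA.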